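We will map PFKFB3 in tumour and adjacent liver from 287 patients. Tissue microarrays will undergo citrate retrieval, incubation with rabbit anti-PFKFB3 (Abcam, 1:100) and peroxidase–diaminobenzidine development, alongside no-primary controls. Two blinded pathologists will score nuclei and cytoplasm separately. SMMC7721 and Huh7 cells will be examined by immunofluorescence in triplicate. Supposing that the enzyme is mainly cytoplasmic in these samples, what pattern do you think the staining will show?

The staining should be mainly cytoplasmic. Positive tumour cells and hepatocytes will show brown cytoplasm around comparatively pale nuclei, and the pathologists' cytoplasmic scores should exceed their nuclear scores. SMMC7721 and Huh7 cells should likewise fluoresce mostly outside the nucleus, with little signal in the no-primary controls.

Both methods deposit signal where the antibody binds, so the pattern should follow the enzyme. One might wonder whether the antibody also recognises something in the nucleus, which omitting the primary would not reveal. To reverse the pattern, though, that binding would have to outweigh the specific signal from the compartment holding most of the target, in both retrieved tissue and cultured cells. Nothing described suggests such strong cross-reactivity. Weak nuclear background would leave the ranking intact, and some nuclear signal could be real, since PFKFB3 can enter the nucleus.

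Intensity will vary among the 287 patients, and location alone does not predict whether tumour will stain more strongly than adjacent liver. Wherever the enzyme is detectable, expect the cytoplasm to dominate.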